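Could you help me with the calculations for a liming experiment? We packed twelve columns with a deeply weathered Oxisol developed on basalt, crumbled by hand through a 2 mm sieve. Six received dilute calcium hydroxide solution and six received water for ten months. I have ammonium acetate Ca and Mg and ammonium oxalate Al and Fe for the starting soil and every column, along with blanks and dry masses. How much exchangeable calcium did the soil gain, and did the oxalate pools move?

Subtract the starting pools from the final ones. That calculation misleads when the starting material is freshly crushed rock, whose high initial extractability fades during leaching and can hide new products. Your material is a deeply weathered soil that was crumbled by hand. Clays and oxides dominate its extracts, so the starting values are a sound baseline.

1. Confirm that both sets of samples were dried and extracted the same way.

2. Convert each result to moles per column. Multiply the blank-corrected molarity by the litres of extract, then by the ratio of column dry mass to subsample dry mass.

3. Calculate final minus initial for each column and element. Report the acetate calcium difference as the gain in exchangeable calcium, after the routine check for carbonate in limed soil. Report the oxalate differences as changes in oxalate-extractable Al and Fe.

4. Compare the mean changes in the limed and watered groups, with a confidence interval, to isolate the effect of liming.

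If magnesium has fallen, read that as a real loss from the exchangeable pool.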